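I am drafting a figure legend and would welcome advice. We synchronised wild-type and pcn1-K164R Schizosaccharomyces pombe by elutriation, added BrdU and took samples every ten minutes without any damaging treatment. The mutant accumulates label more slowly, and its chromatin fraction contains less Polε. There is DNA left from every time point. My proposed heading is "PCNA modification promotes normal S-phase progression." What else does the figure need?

Change the heading to "pcn1-K164R impairs replication", and describe the allele as probably hypomorphic, meaning partly defective. Cells lacking the ubiquitin ligase Rad18 progress almost normally in bulk, and losing either Rad18 or the SUMO ligase Pli1 does not detectably reduce bound Polε. Your two phenotypes therefore probably reflect the substitution itself.

Repeat the experiment with wild type, rad18Δ, K164R, rad18Δ K164R and pli1Δ, timing entry separately from progression. Credit ubiquitylation only where rad18Δ and K164R share a defect and the double mutant is no worse.

Then concentrate on rad18Δ. Calculate global progress, G, as dot-blot signal over fully replicated signal. Sequence BrdU immunoprecipitates and divide depth-normalised counts by unreplicated input in 300 bp bins. Multiply by G and divide by each bin's fully replicated value. Fit cumulative normal curves against G, comparing strains at 0.25, 0.5 and 0.75. Expect late regions to lag, and corroborate by looking for less loaded PCNA and more single-stranded gaps.

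Other laboratories report mixed results, so let your own controls settle the final wording.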